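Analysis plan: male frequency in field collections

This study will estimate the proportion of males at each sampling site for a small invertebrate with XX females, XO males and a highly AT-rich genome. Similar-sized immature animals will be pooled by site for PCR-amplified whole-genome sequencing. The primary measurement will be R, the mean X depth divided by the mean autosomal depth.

No sex ratio will be reported until the female ratio, b, has been measured in replicate known-female libraries sharing the pools' input, polymerase, cycles, platform and filters. Male frequency will then be 2(1 − R/b), with uncertainty drawn from replicates.

We will not presume equal female coverage, since amplification can deplete an AT-richer X. In Strongyloides ratti, a GC gap of about two points is thought to lower b to roughly 0.7, making pure females appear about 60% male. Because evidence is limited and mixed across laboratories, our controls will test whether this applies here.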